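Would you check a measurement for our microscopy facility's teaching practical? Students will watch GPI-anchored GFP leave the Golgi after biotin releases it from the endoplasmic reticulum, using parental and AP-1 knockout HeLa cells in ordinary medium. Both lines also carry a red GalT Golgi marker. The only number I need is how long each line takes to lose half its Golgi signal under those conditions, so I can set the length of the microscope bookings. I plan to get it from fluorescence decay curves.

Go ahead with the decay curves in ordinary medium. They measure exactly the quantity you need.

Such curves become misleading when someone uses them to decide that a sorting factor does little. In HeLa cells, loss of the adaptor AP-1 barely changes how quickly GPI-anchored cargo leaves, although it clearly slows exit once nocodazole has removed microtubules. A person judging AP-1's contribution would therefore need both conditions. You only want bulk exit time in intact cells, the same cells your students will watch. That time is valid whichever carriers take the cargo out.

Here is how I would run it.

1. Plate both lines at the density you will use in class. Use the same medium, dishes and stage temperature, so the timing transfers to the day.
2. Add biotin to release the reporter, together with 100 µg/mL cycloheximide to stop new protein from topping up the signal. Put the same mixture in the class protocol.
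3. Image several fields of each line for two hours, with gentle illumination and fixed exposure settings. Avoid saturating the Golgi at its brightest.
4. Outline all Golgi stacks in each frame using the red GalT signal. Measure the GFP inside the outline and subtract background.
5. Divide each cell's trace by its peak value. Its exit half-time is the time at which the trace falls to 0.5, minus the time of the peak.
6. Note the interval from biotin addition to the peak separately. This is the arrival time, which your students will also have to sit through.
7. Summarize both intervals for each line, including the spread between cells.

Expect the two lines to have similar exit half-times. For the timetable, add arrival time to exit half-time, taking values from the slower cells so that most students see the signal halve. Allow a little extra for mounting the dish and focusing, and book the microscopes for that total.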